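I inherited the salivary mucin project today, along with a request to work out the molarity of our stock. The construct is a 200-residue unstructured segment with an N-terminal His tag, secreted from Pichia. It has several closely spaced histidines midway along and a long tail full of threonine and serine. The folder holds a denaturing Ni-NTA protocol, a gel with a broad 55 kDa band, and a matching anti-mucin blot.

The natural move is to divide the protein concentration by the calculated 22 kDa and blame the high band on sugar. But that assumes the chain is whole, and what shows that? The antibody needs only its epitope. An O-mannosylated tail could run this high with much of the protein missing. Even nickel capture is weak evidence, since those middle histidines might hold a tagless piece on the resin. That explanation would need a mutant to confirm it.

I will first look for lysines and arginines between the tag and the histidines. A cut there would make a tagless, glycosylated fragment my leading candidate. Then I need an anti-His blot, plus a stained gel that retains small peptides, since a little tagged piece could escape blotting.

Most of all, I need Edman sequencing of the 55 kDa band and any other strong ones. If a read begins at residue s, the polypeptide weighs at most about (201 − s) × 110 Da. Mannosidase cannot substitute for this, because digestion may be partial and the enzyme may carry proteases. The molarity stays provisional until I have evidence for each end.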